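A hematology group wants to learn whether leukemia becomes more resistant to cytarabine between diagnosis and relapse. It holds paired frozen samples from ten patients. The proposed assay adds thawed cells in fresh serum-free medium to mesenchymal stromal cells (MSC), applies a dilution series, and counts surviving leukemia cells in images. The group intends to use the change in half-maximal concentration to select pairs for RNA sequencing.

These potency values arise from software identifying individual cells on a flat stromal layer. Live counts are normalized to vehicle wells and fitted to a curve, so each value depends on the cells remaining separable.

**Question 1. How could the proposed assay select the wrong pairs?**

Primary leukemia cells arriving in fresh medium can detach the MSC and form dense mixed clumps. If this affects one member of a pair, counting errors can resemble a change in resistance. Normalization cannot recover hidden cells, and pairing offers no protection because even one patient's aliquots can differ. Stroma-only controls stay intact and give no warning.

**Question 2. How should the cultures be prepared?**

Every sample should arrive in MSC-conditioned medium. With thawing as day 0, seed separate MSC dishes in growth medium around day −6. On day −3, at roughly 70% confluence, rinse them with PBS and switch to serum-free screening medium. On day −1, seed 900 washed MSC per well in 4 µL of fresh screening medium in 1536-well plates.

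On day 0, centrifuge the medium from the dishes and use the undiluted supernatant promptly to suspend the leukemia cells at 2,500 per µL. Gently add 2 µL per well without removing anything. This delivers 5,000 cells and makes the conditioned fraction one third. Add cytarabine in minimal volume on day 1 and image on day 4.

**Question 3. When is a shift reliable enough to guide sequencing?**

Both cultures should be checked for holes and clumps before dosing and at readout, and for low MSC counts or scattered replicates in vehicle wells. Strongly detached screens must be repeated. Because conditioning has limited supporting evidence, the group should also run several samples in both media and confirm similar viability and potency where both layers hold. It can then divide each relapse concentration by its diagnosis concentration and select pairs whose ratios clearly exceed the variation between independent repeats.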